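An Xbp1 splicing assay is meant to tell you whether a treatment stresses cells. But in MC3T3-E1 bone precursors, merely replating switches that signal on for hours, possibly through membrane tension as they spread. Treat them the same day, and your baseline is inflated. Setting up an experiment can supply the very signal you came to measure.

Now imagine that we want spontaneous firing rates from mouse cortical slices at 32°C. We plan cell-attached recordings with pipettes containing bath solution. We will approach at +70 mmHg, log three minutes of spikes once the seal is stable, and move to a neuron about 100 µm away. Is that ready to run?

Notice that we push on living cells and immediately ask what they do unprovoked. Cells sense force, and their response can outlast it. Our seal is the replating, and our three minutes are the same-day assay. We might report provoked firing as the resting rate.

In dense rat cortical cultures at room temperature, approaching and sealing launches a calcium wave that leaves responding neighbours more excitable for minutes. The trigger is mechanical, so bath solution in the pipette doesn't help, and input resistance gives no warning. Slices and warm baths are untested, and extending this to the sealed cell's own firing is a precaution. So we have a suspicion to check before running.

The bone cells need a day, but we should start with ten minutes. Use the lowest pressure that keeps the tip clean, and count from the latest seal or failed attempt. In pilot recordings, bin spikes by minute. In pilot pairs, measure one recovered cell's threshold and gain, seal its neighbour, and repeat at two, five and ten minutes. Begin logging only at a delay where those values have returned and firing is steady.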